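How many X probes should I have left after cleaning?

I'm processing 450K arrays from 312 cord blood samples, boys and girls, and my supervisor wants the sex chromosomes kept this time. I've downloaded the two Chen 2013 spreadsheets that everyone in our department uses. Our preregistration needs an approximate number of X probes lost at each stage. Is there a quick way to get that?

Most people would take the fraction of the whole array that each spreadsheet excludes and multiply by 11,232, the number of X probes. For polymorphisms, that can suggest losses above a thousand. You would actually lose none, because Chen's polymorphic spreadsheet has no X or Y rows. The cross-reactive one has both, which makes the gap easy to overlook.

Counting is almost as quick. Merge each spreadsheet with the manifest by probe ID, remove duplicates and tabulate the chromosome column. An empty X category means that the list doesn't cover X, so variant-affected probes would stay in your data.

Get a newer annotation that passes this check, preferably one considering the last five probe bases and the extension site. With minor allele frequency above 1%, budget for something like 150–180 X probes. Cross-reactivity will flag roughly 800–1,300, with possible overlap.

Preregister your own counts, along with the reference version and cutoff. If you keep the old spreadsheet, state that X remains unfiltered for polymorphisms.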